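Overnight culture of mouse intestine is meant to reveal which genes a stimulus switches on. During the incubation, however, the fingerlike villi drop into the medium. They can contain all of the detectable response, so an investigator who harvests only the remaining tissue obtains plenty of RNA and a false negative.

A clarifying spin can be equally deceptive. Particles of the signaling protein BAFF, coated with a soluble receptor, come out of solution on ice, for reasons not understood. Keeping only the cold supernatant loses nearly all of them, although the pellet redissolves at room temperature. Both routines presume a location for the target and dispose of the place where it actually lies.

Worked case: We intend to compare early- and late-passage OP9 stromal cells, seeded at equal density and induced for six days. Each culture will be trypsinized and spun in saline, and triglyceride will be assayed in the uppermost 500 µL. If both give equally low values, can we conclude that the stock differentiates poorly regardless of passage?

Again a verdict on the whole rests on the part retained, and it will be too low if the target has settled elsewhere. The uppermost liquid corresponds to the stripped intestine or the cleared supernatant. A good stock could be condemned, and a real passage effect hidden. The resemblance is one of sampling only, so it gives no reason to warm these cells.

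Experience supplies the location. Day-six OP9 pellets can be expected to contain all stages, approximately 7–40 µm, including many cells larger than 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, and the difference remains unexplained. Assay a mixed, unspun aliquot to compare passages, and search both fractions for nucleated, lipid-rich cells before discarding either. Where purified cells are required, harvest and wash a floating layer if present, and use gentle size separation if the adipocytes pellet.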